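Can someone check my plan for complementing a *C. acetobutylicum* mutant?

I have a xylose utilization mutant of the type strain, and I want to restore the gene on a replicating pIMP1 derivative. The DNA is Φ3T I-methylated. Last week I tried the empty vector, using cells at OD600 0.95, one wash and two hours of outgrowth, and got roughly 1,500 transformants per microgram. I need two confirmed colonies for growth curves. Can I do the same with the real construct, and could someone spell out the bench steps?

Best answer: Yes, repeat what you did. At that efficiency, 10 µg would give around 15,000 transformants, and you want two. Your construct could perform a hundred times worse than the empty vector and still leave you plenty.

I would answer differently for a suicide vector or a big variant pool. There, a culture near OD 1 often yields too little, and it pays to collect about five times as much at OD 0.2–0.25 and give it two washes. Not every lab sees the improvement, so try both preparations side by side if you ever take on such a project. A couple of colonies with a self-replicating plasmid does not call for it.

Working without oxygen, do this:

1. Grow about 60 mL in 2×YTG at 37°C to OD600 0.8–1.0.
2. Spin it down for 10 minutes at 5,000 × g and 4°C.
3. Give the cells a single wash in ice-cold anaerobic buffer (270 mM sucrose plus 5 mM each of Na₂HPO₄ and NaH₂PO₄, pH 7.4), then take them up in roughly 2 mL.
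4. Put 590 µL into a cold 4 mm cuvette with 10 µg of your methylated construct, and wait two minutes on ice.
5. Deliver one pulse at 2.0 kV and 25 µF, with resistance set to infinite.
6. Rinse the cells out with 1 mL of warm 2×YTG into another 9 mL, and allow your usual two hours at 37°C.
7. Spin at room temperature, take up the pellet in 0.5 mL and plate it on selective clostridial growth medium, both straight and in tenfold dilutions.
8. Streak out a handful of colonies and check the insert by PCR.

Hang on to last week's empty-vector transformants, because they are the negative control for your growth curves.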